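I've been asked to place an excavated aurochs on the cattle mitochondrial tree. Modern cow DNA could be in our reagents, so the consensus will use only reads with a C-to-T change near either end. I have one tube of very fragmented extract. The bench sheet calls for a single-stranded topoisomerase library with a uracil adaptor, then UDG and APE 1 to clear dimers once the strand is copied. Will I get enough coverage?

That depends on keeping the damaged reads. UDG attacks the aurochs uracils too, and the copy is incomplete at that stage. My filter could lose the reads marked at their 3′ ends while yield, mapping and 5′ damage all reassured me. I'll swap the adaptor's uracil for a dSpacer, an abasic stand-in, skip both enzymes and use uracil-tolerant polymerases. That keeps both signals and curbs dimers, if less thoroughly with very little DNA. Support for this is slim, so I'll inspect each end's damage before building the tree.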